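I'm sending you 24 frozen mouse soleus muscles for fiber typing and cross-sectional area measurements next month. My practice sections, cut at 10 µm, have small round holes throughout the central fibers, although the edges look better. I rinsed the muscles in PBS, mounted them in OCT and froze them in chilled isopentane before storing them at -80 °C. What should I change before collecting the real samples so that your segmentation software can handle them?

Drop the PBS rinse and freeze faster. Round holes that are worst in the center are typical of ice crystals, which grow where cooling is slowest, and segmentation can mistake them for fiber boundaries.

Excess water and insulation are the likeliest causes. Blot each muscle dry and use as little OCT as possible, since a filled mold slows freezing considerably. Hold the soleus at resting length on cork with only a thin coat, or stand it in a little tragacanth gum. Keep it straight, because oblique sections inflate cross-sectional area.

Next, the isopentane may have been too warm. Cool it in a metal beaker in liquid nitrogen until white solid forms on the bottom and sides, at around -160 °C, as dry ice only reaches -78 °C. Plunge the muscle for 15 to 20 seconds with gentle movement, and let the bath cool again between samples.

The other possibility is partial thawing afterward, although that tends to damage the edges too. Move the muscles onto dry ice with chilled forceps, let the isopentane evaporate, and seal them in prechilled tubes at -80 °C. Your 10 µm thickness is fine.

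Before the real collection, freeze three or four spare muscles this way, cut them at mid-belly at about -20 °C, and stain with H&E. Section one straight away and another after storage. Holes in both implicate freezing, while holes only in the stored one implicate handling. Send us images, ideally with a laminin stain, so we can check the segmentation first. If holes persist, freeze with no OCT and mount afterward. Briefly thawing and refreezing can improve a damaged muscle, but may alter fiber size, so keep that as a last resort.

Leave the real samples unfixed, since fixation interferes with common myosin antibodies. Freeze the opposite soleus as a backup if you can, and ship overnight early in the week on plenty of dry ice.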